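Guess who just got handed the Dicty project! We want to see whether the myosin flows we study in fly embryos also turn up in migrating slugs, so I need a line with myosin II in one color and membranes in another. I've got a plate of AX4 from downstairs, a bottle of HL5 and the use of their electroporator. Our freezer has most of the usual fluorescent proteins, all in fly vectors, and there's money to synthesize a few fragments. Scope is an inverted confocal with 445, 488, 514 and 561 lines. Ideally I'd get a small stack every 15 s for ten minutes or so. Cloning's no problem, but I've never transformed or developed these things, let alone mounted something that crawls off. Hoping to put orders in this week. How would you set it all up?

I'd use GFP-myosin II and an mScarlet-I membrane marker (mCherry fusions can aggregate in slugs), imaged at 488 and 561 in mostly unlabeled slugs so you can tell whose cortex is whose.

1. Order an existing G418-selectable GFP-mhcA plasmid and a hygromycin pDM expression vector. Synthesize the first 150 residues of PKBR1 as your membrane anchor, followed by mScarlet-I, using Dicty codons, since fly versions of genes can express poorly. If you swap GFP for mNeonGreen, keep it ahead of myosin, as it can fade in slugs when its own C terminus is free. That may not hold everywhere, so check brightness in slugs. Also get both drugs and ingredients for H50 and KK2 buffers.

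2. Grow AX4 in HL5 at 22°C, below 4 million cells/ml, and freeze stocks early. If your plate has a bacterial lawn, start from the feeding edge and add penicillin/streptomycin.

3. Wash 5 million cells into 100 µl of cold H50 with 5 to 10 µg of myosin plasmid. Pulse twice, 5 s apart, at 0.85 kV and 25 µF in a 1 mm cuvette. Recover overnight in HL5, then add 10 µg/ml G418. Expect colonies in one to two weeks, then repeat with the membrane plasmid, adding 50 µg/ml hygromycin. Include no-DNA controls.

4. Mix 5 to 10% labeled cells with AX4, wash twice in KK2, and streak about 10 million as a thick slurry on 1.5% water agar. Keep them in a humid, dark box with one slit of light for 18 to 24 hours.

5. Invert a block of agar carrying slugs onto a glass-bottom dish with a roughly 100 µm spacer. Surround it with your halocarbon oil to limit drying.

6. Start at 40x with five to eight planes 2 µm apart and low power. Slugs can travel 150 to 300 µm in ten minutes, so leave room ahead, and subtract cell movement before measuring flow.

Try one single-plane movie at 2 to 3 s intervals too, because 15 s may miss fast cortical events. For tissue-wide flows like those in embryos, label every cell. If expression is too patchy, sort for moderate double positives.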